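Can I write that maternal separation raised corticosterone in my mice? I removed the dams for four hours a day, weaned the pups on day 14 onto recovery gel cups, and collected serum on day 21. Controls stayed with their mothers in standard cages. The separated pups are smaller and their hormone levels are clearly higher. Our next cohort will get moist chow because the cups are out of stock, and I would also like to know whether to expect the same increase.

Expect little or no increase on moist chow, which generally keeps weight and corticosterone near control levels. Check your gel's label. If it is low in protein and lacks vitamins, your rise may partly reflect malnutrition, so report combined separation and nutritional stress. To isolate daily separation, add unseparated pups weaned on day 14 onto the same food. Don't size the next cohort by scaling down your gel effect, since it could vanish entirely. Evidence is limited to one strain, so first pilot several separated litters on chow against normally reared controls.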